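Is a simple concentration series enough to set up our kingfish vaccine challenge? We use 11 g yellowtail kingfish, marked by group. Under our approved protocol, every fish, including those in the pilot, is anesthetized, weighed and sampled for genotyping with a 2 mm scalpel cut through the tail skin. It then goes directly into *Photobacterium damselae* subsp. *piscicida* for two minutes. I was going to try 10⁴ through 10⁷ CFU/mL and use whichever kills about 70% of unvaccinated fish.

Yes, go ahead with the series. Titration tends to disappoint when kingfish enter a short bath with unbroken skin, because few die and the losses bear little relation to concentration. Your genotyping step already gives every fish a fresh, uniform entry site, so you can expect a dose response without any extra preparation.

Allow about 20 unvaccinated fish for each tenfold step, divided between two tanks, and check the baths by plate count. The useful concentration will probably be around 10⁶–10⁷ CFU/mL. That estimate rests on little evidence, so make sure mortality increases with dose in both tanks before committing.

For the main challenge, keep the sampling identical and the operator blinded. Stock each tank equally from all groups at about 22°C. Fish-to-fish spread appears minor, although sampled fish given a sterile bath should be held in both shared and separate water to check. Euthanize moribund animals and confirm infection from kidney samples. Relative percent survival is 100 × (1 − vaccinated mortality/control mortality), and here it mainly reflects protection beyond the skin barrier.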